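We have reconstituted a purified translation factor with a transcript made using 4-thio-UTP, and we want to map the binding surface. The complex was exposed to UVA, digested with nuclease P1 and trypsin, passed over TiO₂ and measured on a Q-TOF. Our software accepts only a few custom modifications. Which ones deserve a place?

Give your first two slots to +385.9916 Da (4-thio-UMP − H₂S + HPO₃) and +306.0253 Da (4-thio-UMP − H₂S). P1 chemistry predicts only the lighter one, but the two-phosphate form can supply your largest group of identifications, and dinucleotide entries will not catch it.

To locate the extra phosphate, treat an aliquot with lambda phosphatase alongside a spiked phosphopeptide. If the spike loses its phosphate while the adduct survives, that points to the nucleotide. Evidence for how widely this form dominates is thin, so count both in your results.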